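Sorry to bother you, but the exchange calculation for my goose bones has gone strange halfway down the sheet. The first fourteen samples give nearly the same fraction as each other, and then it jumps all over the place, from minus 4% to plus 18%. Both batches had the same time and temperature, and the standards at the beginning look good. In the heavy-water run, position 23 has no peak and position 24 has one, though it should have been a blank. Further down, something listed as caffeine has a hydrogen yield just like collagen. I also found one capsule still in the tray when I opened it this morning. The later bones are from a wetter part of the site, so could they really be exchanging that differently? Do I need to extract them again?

You shouldn't need to extract again. It looks as though the capsules in the heavy-water run dropped one position late from 23 onwards. That explains the missing peak, the peak in the blank, the caffeine that looks like collagen and the leftover capsule. Your sheet is therefore pairing different samples between runs. Wetter burial cannot explain those signs, and negative exchange is physically impossible.

On a copy of the sheet, assign result 24 to the capsule listed at 23, result 25 to 24, and so on. The blank should now be the result recorded at 25, and the leftover capsule should be the last one loaded. Check peak areas against the reassigned weights, and confirm that the caffeine and later standards read correctly. Only then recalculate the fractions, which should settle near those of the first fourteen.

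If one shift doesn't restore everything, look for another empty position or a double-sized peak where two capsules fell together. Repeat anything you can't identify confidently using your existing collagen, with standards and two of the good early samples. The leftover sample needs equilibrating again too, as it has now been exposed to air.

Before rerunning, clean the tray, check its alignment and fold the capsules compactly, since flat or ragged ones snag. Keep the original file and note which results you reassigned.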